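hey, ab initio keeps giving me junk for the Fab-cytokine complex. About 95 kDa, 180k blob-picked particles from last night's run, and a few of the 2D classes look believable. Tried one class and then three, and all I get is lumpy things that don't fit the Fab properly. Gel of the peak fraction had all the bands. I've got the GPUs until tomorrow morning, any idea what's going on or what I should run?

Most likely the stack is mostly junk, which is common with blob picks at 95 kDa, and the default ab initio settings are too coarse for something this small.

Assuming cryoSPARC, extract at about 2 Å per pixel in a box around 250 Å wide. Run 2D with 100 classes, 40 iterations and a batch size of 400, and keep anything plausible. Train Topaz on the best few thousand particles, or use template picking if it isn't installed, then repick and clean again.

Next, run three-class ab initio with initial resolution 12 Å, maximum 5 to 6 Å, and initial and final minibatch sizes of 300 and 1,000. Start one on your current good classes now if there's a spare GPU. Queue heterogeneous refinement with the best volume and two junk ones overnight, then re-extract unbinned for non-uniform refinement. When docking, try both hands and fit the Fab's variable and constant halves separately, since the elbow bends.

Look closely at the 2D classes too. Two lobes with nothing extra at the tip suggest free Fab, as complexes can dissociate on freezing despite a good gel. That calls for new grids with excess cytokine or mild crosslinking. If they all show one view, it's preferred orientation, and I'd try a little detergent or a 30° tilt.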